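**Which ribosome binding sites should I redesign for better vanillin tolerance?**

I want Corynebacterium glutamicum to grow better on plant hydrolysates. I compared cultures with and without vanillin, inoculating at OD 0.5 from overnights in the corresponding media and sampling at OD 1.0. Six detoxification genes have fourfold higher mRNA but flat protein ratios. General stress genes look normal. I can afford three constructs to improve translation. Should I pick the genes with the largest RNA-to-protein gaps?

Hold the order, because those gaps may rank what your control inherited. After one doubling, half its biomass comes from the overnight. Untreated stationary cells can accumulate metabolites that induce detoxification genes, even beyond the levels in treated cells that have consumed their vanillin. Neither corresponding media nor quiet stress genes excludes this. Your enzymes could already be plentiful in both flasks.

Measure all six in both overnights, relative to steadily growing untreated cells. Call the treated level T and the control level C. For a stable protein, predict the ratio as [fT + (1 − f)r]/[fC + (1 − f)], with f as starting OD over final OD and r as the mRNA ratio. If T were 2 and C were 5, you would get 1 with perfectly normal translation.

That explanation needs testing, so repeat with exponential precultures, allowing at least log2[(C − 1)/0.1] doublings to bring the control's excess below 10%. Drop genes whose protein ratios catch up. Spend your constructs on those that stay discordant, after checking that rapid degradation isn't responsible.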